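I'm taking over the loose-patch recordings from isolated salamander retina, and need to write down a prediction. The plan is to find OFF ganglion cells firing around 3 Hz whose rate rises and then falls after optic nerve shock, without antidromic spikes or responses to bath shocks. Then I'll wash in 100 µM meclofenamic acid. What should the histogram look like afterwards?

Two effects follow one blunt intervention, and it's easy to assume they share a mechanism. But a stimulus that recruits a circuit may also leave individual cells in a different state, and disconnecting the circuit needn't undo that.

My selection criteria don't exclude such a change after a nerve volley. If I predicted a flat histogram, I'd be giving gap junctions too much credit, and might blame a remaining peak on bad drug.

The known behaviour in salamander is that the early peak stays while the later trough usually fills in, so that is my prediction. The peak may owe something to altered intrinsic excitability, though this experiment can't prove it. I'll collect 150 shocks per condition, 1.5 seconds apart, and test peak and trough separately against the 320 ms before the shock. A lost trough will be my drug check, and I won't attribute a surviving peak to coupling.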